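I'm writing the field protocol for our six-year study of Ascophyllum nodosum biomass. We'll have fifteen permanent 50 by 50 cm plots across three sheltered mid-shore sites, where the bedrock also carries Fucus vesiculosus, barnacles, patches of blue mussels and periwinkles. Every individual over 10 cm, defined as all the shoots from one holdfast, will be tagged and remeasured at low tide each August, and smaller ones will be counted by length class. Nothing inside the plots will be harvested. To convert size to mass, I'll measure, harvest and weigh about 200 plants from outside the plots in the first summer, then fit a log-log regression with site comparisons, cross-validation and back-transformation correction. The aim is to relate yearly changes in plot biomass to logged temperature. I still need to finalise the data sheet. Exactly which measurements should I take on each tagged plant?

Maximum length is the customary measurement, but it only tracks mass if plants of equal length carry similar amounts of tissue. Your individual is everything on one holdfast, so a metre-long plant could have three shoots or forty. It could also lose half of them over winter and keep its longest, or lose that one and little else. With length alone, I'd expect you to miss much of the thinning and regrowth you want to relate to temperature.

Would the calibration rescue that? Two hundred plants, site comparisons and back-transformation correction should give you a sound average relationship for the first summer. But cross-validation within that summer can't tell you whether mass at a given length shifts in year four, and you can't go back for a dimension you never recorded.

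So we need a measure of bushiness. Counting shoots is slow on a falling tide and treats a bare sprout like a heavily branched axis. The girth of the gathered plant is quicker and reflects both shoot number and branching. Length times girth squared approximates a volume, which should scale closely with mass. Where the tape goes, though, has to suit the worst of your six summers. Periwinkles can be lifted off and Fucus moved aside, but blue mussels attach by byssus threads, and a heavy settlement could bind the canopy into a mat. You would then either measure mussels as seaweed or risk tearing off shoots to free them. Both would create yearly changes unrelated to growth, and a calibration on clean plants would reveal neither.

That risk is enough for me to measure girth low down, where the shoots already converge and need no untangling. It says less about branching, so expect more scatter for individuals and put more trust in plot totals.

Give the sheet two measurement columns, one for length from the holdfast to the longest tip and one for basal circumference around all shoots, to the nearest millimetre. Fix the tape height at, say, 2 cm above the holdfast, with the same tension for every observer. Build your regression from exactly those measurements on the 200 outside plants, weighed after cleaning.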